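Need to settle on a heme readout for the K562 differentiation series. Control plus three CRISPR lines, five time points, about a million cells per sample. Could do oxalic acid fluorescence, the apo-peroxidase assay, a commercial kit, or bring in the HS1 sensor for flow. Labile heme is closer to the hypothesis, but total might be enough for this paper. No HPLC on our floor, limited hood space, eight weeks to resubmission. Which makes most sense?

I'd use oxalic acid fluorescence for total heme. It's cheap, sensitive enough, and needs neither HPLC nor new cell lines.

1. Wash and count the cells, then freeze several pellets of about 200,000 per sample at −80°C.
2. Resuspend one in 500 µL of 20 mM oxalic acid and leave overnight at 4°C in the dark.
3. Add 500 µL of warm 2 M oxalic acid and split. Heat half at 95 to 100°C for 30 minutes, leaving half unheated as the porphyrin blank.
4. Cool, spin, and read at about 400 nm excitation and 608 or 662 nm emission. Subtract the blank and compare with identically treated hemin standards.

Pilot your first and last time points to check the range, then run three independent differentiations. If you induce with hemin, carryover will confound the measurement, so use another inducer, such as butyrate.

Total heme will mostly reflect hemoglobin at later times, so word the claim accordingly. If reviewers specifically asked for labile heme, add the apo-peroxidase assay on fresh lysates at one or two early points, before hemoglobin can contribute much. HS1 is the better test in living cells, but establishing and calibrating it in four lines is too tight for eight weeks with limited hood space. A kit adds little here.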